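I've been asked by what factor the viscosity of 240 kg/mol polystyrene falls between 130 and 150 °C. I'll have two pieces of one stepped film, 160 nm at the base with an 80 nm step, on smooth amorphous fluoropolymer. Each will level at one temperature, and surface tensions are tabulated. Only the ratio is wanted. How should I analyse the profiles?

The ordinary fit imposes a motionless bottom surface, so any error there lands in the viscosity. I'm reminded of knockdown screens, where assuming that log depletion is proportional to generations can invent differences between cultures grown for unequal spans.

Slip will certainly be present. Above roughly 100 kg/mol on this coating, the slip length b settles near 300–350 nm, of the order of monomer size times monomers between entanglements. Each viscosity will be low by about 1 + 3b/h₀, or sixfold at my mean thickness of 200 nm.

To spoil a ratio, though, that factor must differ between the pieces. They share thickness, chains and coating, and b shows no detectable temperature dependence from 120 to 160 °C. It cancels. I'll fit both with the ordinary no-slip equation, divide, and report the ratio alone.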